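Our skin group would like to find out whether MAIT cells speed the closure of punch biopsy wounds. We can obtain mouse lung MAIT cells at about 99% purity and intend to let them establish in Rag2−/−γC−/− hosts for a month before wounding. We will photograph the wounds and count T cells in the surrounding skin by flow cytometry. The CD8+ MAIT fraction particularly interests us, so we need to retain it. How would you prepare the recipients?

I would use depleting antibodies despite your interest in CD8+ cells, because conventional T cells that escape sorting multiply in these hosts. Limit treatment to two intraperitoneal doses, on day 2 and day 5 or 6, each containing 0.1 mg anti-CD4 and 0.1 mg anti-CD8. In lung, this clears contaminants while the expanding MAIT population ends up near its usual frequency, retaining CD8+, CD4+ and double-negative cells in similar proportions. Skin needs its own validation, so compare subset counts there with and without treatment, and include antibody-only wound controls.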